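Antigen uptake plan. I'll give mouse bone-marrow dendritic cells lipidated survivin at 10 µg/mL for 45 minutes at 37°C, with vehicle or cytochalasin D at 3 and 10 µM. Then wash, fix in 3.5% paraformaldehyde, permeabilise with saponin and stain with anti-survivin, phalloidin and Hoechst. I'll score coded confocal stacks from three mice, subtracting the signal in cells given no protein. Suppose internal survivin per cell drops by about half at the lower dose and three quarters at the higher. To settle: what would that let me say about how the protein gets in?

Let's start with what we're counting: survivin inside the cell, above the endogenous signal in our no-protein controls. Cytochalasin D disrupts actin polymerisation, and phalloidin lets us see that it acted.

Could we simply be killing the cells? We'd need to incapacitate roughly half to three quarters of them to explain those drops. At these doses for 45 minutes, cytochalasin D usually changes shape reversibly without much killing, and we're scoring individual cells whose nuclei we can inspect. Death is an unlikely explanation.

Could the lipid tail leave protein stuck on the surface? It could, and rounding makes the boundary harder to draw. But we have confocal stacks, and surface protein miscounted as internal would tend to hide inhibition, so it is unlikely to create this result.

So we can say that most survivin uptake over 45 minutes depends on actin, consistent with active endocytosis. Macropinocytosis is a good candidate in dendritic cells, but we haven't separated it from phagocytosis of aggregates or actin-assisted receptor uptake. The remaining quarter could reflect incomplete inhibition or another route, and we'd need unlipidated survivin alongside to say what the lipid contributes.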